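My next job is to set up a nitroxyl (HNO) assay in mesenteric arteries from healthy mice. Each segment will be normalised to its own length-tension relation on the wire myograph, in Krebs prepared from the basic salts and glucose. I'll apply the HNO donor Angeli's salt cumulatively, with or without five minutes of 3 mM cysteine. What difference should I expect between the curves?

Overstretching such small vessels is the familiar hazard, but individual normalisation deals with it.

Less obviously, I'm relying on a quencher to remove something unstable from a solution whose trace chemistry is uncontrolled. A side reaction that yields another active species can make a quencher look useless. In my bath, unchelated copper might turn HNO into nitric oxide, shrinking the difference and tempting me to think that mice respond through another mediator.

I know that in healthy rat mesenteric arteries, this cysteine treatment can fail against Angeli's salt in chelator-free Krebs, and that EDTA rescues it. Copper is only the probable explanation, and for mice the failure itself is only a suspicion. Still, I couldn't interpret coinciding curves.

To settle it, I'll run the pair of curves both with and without 26 µM EDTA. If mice behave like rats, inhibition should be clear with EDTA and weak or absent without it. I'll accept a rightward shift or a depressed maximum, as support for HNO rather than proof. Routine runs will include EDTA, and every later group will get its own Angeli's salt control, since diabetic rat vessels can pass where healthy ones fail.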